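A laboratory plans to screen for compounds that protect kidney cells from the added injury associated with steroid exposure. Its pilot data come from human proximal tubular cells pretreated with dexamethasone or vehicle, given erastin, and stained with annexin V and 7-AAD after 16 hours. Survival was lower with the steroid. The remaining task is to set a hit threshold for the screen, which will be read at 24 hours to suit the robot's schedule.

Most people would carry the pilot's survival gap forward. By 24 hours, however, dexamethasone may be protecting the cells, leaving no added injury to screen against. Receptor-dependent ferritin induction and lower labile iron apparently come to outweigh glutathione depletion. Evidence for this is limited to one line, so check yours. From death onset through extensive control death, divide the steroid group's viable fraction by the vehicle group's at each time, measuring ferritin, labile iron, and glutathione alongside. Set the readout and threshold where that ratio is reliably below 1, and retest hits later.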